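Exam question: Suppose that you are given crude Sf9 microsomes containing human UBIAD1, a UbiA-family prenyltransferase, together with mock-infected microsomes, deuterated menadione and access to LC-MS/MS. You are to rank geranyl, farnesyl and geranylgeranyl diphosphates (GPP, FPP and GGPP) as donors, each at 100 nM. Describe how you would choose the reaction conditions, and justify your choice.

Model answer: A ranking compares several reactions, whereas knowledge of an enzyme's family suggests only one starting recipe. Each substrate may have its own response to that recipe, so apparent preference can shift with a choice that the experimenter hardly noticed making.

For a UbiA enzyme, that choice would be millimolar MgCl₂. Here it would tend to flatter the shorter donors and understate the ability to make MK-4.

This direction cannot be deduced from family membership. It is a particular property of microsomal UBIAD1 that MK-4 formation from GGPP can be greatest with no added magnesium, whereas the GPP and FPP reactions rise with additions up to 30 mM. The mechanism is unsettled and laboratories disagree. Purified enzyme at much higher GGPP can be stimulated by magnesium and prefer pH 7.0, so I would test both variables in my material.

I would start with 5 µg of microsomal protein in 1 mL of 100 mM Tris-HCl, pH 8.5, containing 1 mM DTT and 100 nM of each substrate. Every donor would be incubated for three hours at 37 °C with 0, 0.1, 1, 10 and 30 mM added MgCl₂, beside mock controls. I would then present two rankings, one in a common buffer and one at each donor's optimum, stating the magnesium used for each.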